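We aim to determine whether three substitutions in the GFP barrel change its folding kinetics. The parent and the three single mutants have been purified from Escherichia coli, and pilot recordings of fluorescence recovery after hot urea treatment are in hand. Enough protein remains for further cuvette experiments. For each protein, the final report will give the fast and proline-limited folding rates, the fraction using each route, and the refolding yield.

A quick analysis that labelled the slowest phase proline-limited could understate that rate about eightfold. Purified preparations can apparently contain immature protein that refolds and then matures, typically providing 10–20% of recovery at around 0.02 min⁻¹ for GFP. Counting this as folding deflates both folding fractions, while leaving it unfitted should drag the slow folding rate downward.

1. We will denature each protein for 10 minutes at 95 °C in 8 M urea with 1 mM DTT, then dilute 100-fold into aerated buffer at 25 °C. Undenatured protein will provide the bleaching correction.

2. We will repeat this with 5 mM dithionite in the denaturant only, fitting reoxidation to F = A[1 − exp(−kmat·t)]. Every variant needs its own measurement, because rates span roughly 0.01–0.1 min⁻¹.

3. Both recordings will last about five maturation half-times, roughly three hours at 0.02 min⁻¹, with early readings at most 25 seconds apart.

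4. Unreduced recovery will be fitted to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)], with k3 free. Starting guesses will be 1.5, 0.15 and 0.02 min⁻¹. An unsupported third term will be removed.

5. If k3 and kmat agree within uncertainty, we will assign that phase to maturation and draw it as a separate branch from unfolded immature protein, through folded dark protein, to fluorescent protein. If they differ, we will examine aggregation and trapped intermediates. If kmat lies near k2, we will fix k3 at kmat and mark the amplitudes uncertain.

6. Following a match, folding fractions will be A1/(A1 + A2) and A2/(A1 + A2), and the maturation share will be A3/(A1 + A2 + A3). The stated yield will explicitly exclude A3.

The immature population remains an inference, although matches across variants with different maturation rates would strengthen it. We will test whether oxygen removal suppresses the third phase and look for species 2 or 20 Da heavier by intact mass spectrometry.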